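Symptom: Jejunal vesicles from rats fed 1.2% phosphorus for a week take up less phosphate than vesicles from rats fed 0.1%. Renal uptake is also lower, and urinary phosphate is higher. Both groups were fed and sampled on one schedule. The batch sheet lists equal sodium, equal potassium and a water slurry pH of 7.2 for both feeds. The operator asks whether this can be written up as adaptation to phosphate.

Yes, it can. Trouble arises when a dihydrogen salt alone supplies the extra phosphate, making the food more acidic in a way that sodium controls miss. That calls for a monobasic and dibasic blend, particularly before crediting phosphate with increased intestinal uptake. Here both feeds already read pH 7.2, so no reformulation is needed. Compare the groups as usual and report reduced vesicle uptake on high phosphate. Intestinal responses vary between laboratories, so confirm the decrease in your own replicate preparations, and give the salts and pH in your methods.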